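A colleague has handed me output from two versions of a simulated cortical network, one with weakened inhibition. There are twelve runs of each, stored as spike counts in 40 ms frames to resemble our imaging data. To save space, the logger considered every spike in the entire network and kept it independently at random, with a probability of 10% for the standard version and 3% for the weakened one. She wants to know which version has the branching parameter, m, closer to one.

Slow frames and unequal sampling make me pause. Multistep regression can underestimate m when the same limited set of neurons is followed throughout and their spikes are summed into frames. With such data, I would plot m against neuron count and compare everything at one count on the plateau.

But this logger drew spikes independently from the whole network, so there is no fixed subset. Random thinning multiplies the regression slopes at all positive lags by the same factor, which leaves their decay rate alone. The 3% runs may be noisier, but I have no reason to equalise the sampling. I can use everything in the usual way.

First, I will take each run's total count per frame as A(t) and regress A(t+k) on A(t) to get a slope r_k for each lag from one upward. I will fit r_k = b·m^k, leaving b free to absorb the thinning. All runs get the same lag range, covering several autocorrelation times, where τ = −40 ms/ln(m).

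Next comes stationarity, because drift can pass for persistent activity. I will also fit an exponential with an offset and a straight line. A run is rejected if the offset more than halves the squared residual, if the two τ estimates differ by more than twice the smaller, or if the line beats the plain exponential. I will not reject a clearly decaying curve just because its mean slope is not significantly positive.

Then I will shuffle the frame order and confirm that the slopes drop to about zero. Both versions use 40 ms frames, so no conversion between intervals is needed.

Finally, I will compare the versions using one m per accepted run and send her the difference, its uncertainty and the number of rejected runs in each version.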